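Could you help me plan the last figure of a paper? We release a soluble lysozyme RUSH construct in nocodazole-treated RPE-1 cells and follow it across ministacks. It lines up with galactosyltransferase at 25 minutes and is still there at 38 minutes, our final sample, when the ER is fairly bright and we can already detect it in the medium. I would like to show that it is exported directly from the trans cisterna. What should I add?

Your bright ER is the detail that matters. Biotin release is effectively irreversible, so lysozyme is probably still entering the cis face. That pool and a TGN pool could average to the galactosyltransferase position with little cargo actually there.

Start by chasing for an hour or longer under cycloheximide. Stop once the ER has drained, while Golgi signal remains, and ask whether lysozyme has moved on towards TGN46.

Soluble cargo may still appear stalled, so take the 38-minute condition to immunogold EM. Use GM130 for orientation, define the TGN as the tubules and vesicles beyond the last cisterna, and tabulate each compartment's share of gold over more than 15 stacks. Separate cis and TGN peaks would explain your images.

Then insert a furin site that gives a clear size shift, and immunoblot cells and medium over time. Exclusively cleaved secreted lysozyme, with mostly intact cellular protein, favours TGN transit, though post-Golgi furin prevents this from settling it alone.

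The evidence is largely from HeLa and labs disagree, so check all three in RPE-1 before choosing your conclusion.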